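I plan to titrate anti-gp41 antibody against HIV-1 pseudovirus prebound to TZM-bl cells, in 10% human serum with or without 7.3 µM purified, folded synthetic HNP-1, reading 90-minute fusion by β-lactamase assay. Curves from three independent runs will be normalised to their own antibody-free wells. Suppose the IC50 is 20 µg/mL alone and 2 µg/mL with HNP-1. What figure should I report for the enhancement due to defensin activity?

Let's start with what normalisation does. HNP-1 may reduce fusion by itself, but each curve has its own antibody-free baseline, so independent inhibition divides out and leaves the IC50 unchanged. Provided those baseline wells contain the matching HNP-1 dose and retain a good signal, a shift means the antibody has become more potent.

Could any peptide at this concentration do that? At about 3.4 kDa, 7.3 µM HNP-1 is roughly 25 µg/mL, against roughly 7 mg/mL of serum protein. We are adding under half a percent to the protein present, so carrier effects, surface blocking or crowding could hardly produce a tenfold shift. Serum also dampens indiscriminate membrane effects, and prebinding the virus largely removes effects on attachment. A linear, disulfide-free analogue would test whether the fold is required, but we have no reason to expect a substantial generic peptide effect to subtract.

We therefore divide 20 by 2 and report a tenfold enhancement of antibody potency by 7.3 µM HNP-1 in 10% human serum, equivalent to a 90% lower IC50 in this 90-minute fusion assay.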